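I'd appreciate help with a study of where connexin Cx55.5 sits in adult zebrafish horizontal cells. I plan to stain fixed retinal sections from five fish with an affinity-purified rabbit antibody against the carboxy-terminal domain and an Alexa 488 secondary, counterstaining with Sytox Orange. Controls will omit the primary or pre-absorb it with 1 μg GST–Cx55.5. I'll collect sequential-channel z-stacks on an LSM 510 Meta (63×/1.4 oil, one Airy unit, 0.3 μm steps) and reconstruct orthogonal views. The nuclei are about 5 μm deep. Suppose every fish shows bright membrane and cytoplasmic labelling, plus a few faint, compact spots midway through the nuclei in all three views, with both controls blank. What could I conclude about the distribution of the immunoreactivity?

The telling detail is that the spots lie midway through the nuclei and stay compact in the orthogonal views. Faint signal next to bright membrane and cytoplasm raises the possibility of out-of-focus light, so it is worth comparing the distances. A 1.4 NA objective at one Airy unit gives an optical section roughly 0.6 to 0.8 μm thick, which your 0.3 μm steps sample adequately. The centre of a 5 μm nucleus is about 2.5 μm from the labelling above or below it, or three to four section thicknesses away.

Any light leaking that far would form a diffuse haze or an axial streak that brightens towards its source. It would not form a separate spot with darker planes on both sides. Even allowing for some loss of resolution in tissue, out-of-focus fluorescence does not explain what you describe.

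Sequential acquisition and the blank controls also argue against Sytox Orange crosstalk or autofluorescence. Omitting the primary excludes sticking by the secondary, and pre-absorption shows that the labelling depends on antibodies that bind the fusion protein.

You can conclude that Cx55.5 carboxy-terminal immunoreactivity in adult horizontal cells is predominantly in the membrane and cytoplasm, with a minor, punctate component inside the nuclei, consistently across five fish. Show the three orthogonal views with the Sytox outline, since they demonstrate the intranuclear position most directly.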